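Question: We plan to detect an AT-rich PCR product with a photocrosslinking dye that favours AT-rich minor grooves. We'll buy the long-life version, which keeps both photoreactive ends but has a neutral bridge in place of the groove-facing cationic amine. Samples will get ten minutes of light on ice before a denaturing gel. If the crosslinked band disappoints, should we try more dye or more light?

Best answer: Before either, consider that you're choosing a target by the parent's preference while using a version that lacks one of its contacts.

A contact can hold a molecule at one site and keep it out of others. Remove it, and the favourite gets worse while its rivals improve, with nothing to stop them at a tie.

Your amine is probably attracted to AT-rich grooves and obstructed by guanine's amino group. Without it, your product could be a poor substrate, and you might discard working dye as dead.

Losing a recognition group can reverse sequence preference even with every reactive group intact. One stabilized analog of the DNA crosslinker colibactin shows such a reversal, though the lost group isn't proven to be the cause, and for your dye it's only a suspicion. So next, order matched duplexes with one candidate site each, carrying no, one or two central GC pairs. Run both dye versions in the same buffer, each below saturation on its best substrate, and rank the crosslinked fractions within each dye. If the long-life version favours GC, use the parent for your product.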